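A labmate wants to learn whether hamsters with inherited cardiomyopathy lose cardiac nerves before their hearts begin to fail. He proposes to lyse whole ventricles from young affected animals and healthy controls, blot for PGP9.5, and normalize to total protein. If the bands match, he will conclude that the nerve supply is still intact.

Matching bands could conceal real nerve loss. In mice, cardiomyocytes make most myocardial PGP9.5 (UCHL1), even in health, and hamsters might be similar. He should save tissue before lysis and co-stain both groups for PGP9.5 and troponin T, with equal exposures and an isotype control. For innervation, I would start with tyrosine hydroxylase staining, measuring sympathetic fiber area outside myocytes per myocardial area in matched regions. Until the band is shown to follow nerves, he should call it total UCHL1 and answer his question from the fibers.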